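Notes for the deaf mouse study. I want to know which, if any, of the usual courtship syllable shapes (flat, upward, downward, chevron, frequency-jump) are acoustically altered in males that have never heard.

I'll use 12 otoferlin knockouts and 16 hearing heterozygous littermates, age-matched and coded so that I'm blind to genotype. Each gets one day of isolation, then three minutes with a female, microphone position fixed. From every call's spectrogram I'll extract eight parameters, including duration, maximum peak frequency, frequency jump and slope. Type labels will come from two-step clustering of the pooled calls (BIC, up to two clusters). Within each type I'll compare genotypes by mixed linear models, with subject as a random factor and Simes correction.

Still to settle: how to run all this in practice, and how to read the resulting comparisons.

Your question concerns five shapes, but the labeling step can return at most two groups. BIC can only choose among the solutions you allow, so at least three shapes would share a cluster even if each stayed intact. The likely split is between short, simple calls and longer calls with jumps, leaving flat, upward, downward and many chevron calls together.

That is enough to change the interpretation. If deaf males made both upward and downward sweeps steeper, the slopes could cancel in the cluster mean. If they produced normal syllables but used upward ones more often, mean slope would change with no shape being altered. A change confined to a shape making up a tenth of a cluster would be diluted about tenfold. Mixed models and Simes correction cannot recover those distinctions.

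The female may also contribute calls. Males produce most of them in these encounters, so I would expect only modest dilution, provided comparable females are balanced across genotypes.

Keep the recording design, but change the labeling. Assign the five shapes from frequency contours using rules fixed in advance for net frequency change, reversals and jumps, with an extra category for other calls. Check these labels on coded spectrograms. Simply raising the cluster limit would not guarantee groups that match your shapes. Then fit your mixed models within each shape, correct across shapes and parameters, and report how many males contribute to each comparison. Analyze each male's shape proportions separately, including unclassified calls, since a badly distorted syllable may change category. Read null results through their confidence intervals, especially for rare shapes. As written, the analysis compares one or two broad call classes and cannot tell you which shapes are altered or that all five are normal.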